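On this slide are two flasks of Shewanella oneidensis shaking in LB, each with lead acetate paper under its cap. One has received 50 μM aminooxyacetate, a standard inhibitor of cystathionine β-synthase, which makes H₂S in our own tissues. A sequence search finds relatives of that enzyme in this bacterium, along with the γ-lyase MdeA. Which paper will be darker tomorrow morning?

A stain forms from the sulfide that cells make and fail to reuse. Here MdeA makes most of it, while those sequence relatives are actually cysteine synthases, which use it up. Aminooxyacetate attacks their cofactor, pyridoxal phosphate. So choose the treated flask, even at this dose in LB. Going by the inhibitor's label gives the wrong direction, so always ask whether each susceptible enzyme makes or consumes sulfide. Blockade of the synthase CysK remains an inference from this one species. Test it by asking whether deleting cysK mimics the drug.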